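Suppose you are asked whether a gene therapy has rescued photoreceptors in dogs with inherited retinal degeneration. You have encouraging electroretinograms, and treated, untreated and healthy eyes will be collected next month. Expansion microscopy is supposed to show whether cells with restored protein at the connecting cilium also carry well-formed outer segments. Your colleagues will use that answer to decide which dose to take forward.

That decision depends on how you fix the eyes. Borrow the 15-minute mouse fixation, and even healthy dog outer segments come out mangled above normal-looking cilia. You could mistake that for failed rescue. So give every eyecup 3 hours of 4% paraformaldehyde, then 24 hours of 2%. With SDS denaturation kept at 95°C for 90 minutes, you retain roughly fourfold expansion and ciliary protein positions. The supporting evidence is limited, so before scoring any dose, check healthy controls against unexpanded sections using rhodopsin and cone arrestin.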